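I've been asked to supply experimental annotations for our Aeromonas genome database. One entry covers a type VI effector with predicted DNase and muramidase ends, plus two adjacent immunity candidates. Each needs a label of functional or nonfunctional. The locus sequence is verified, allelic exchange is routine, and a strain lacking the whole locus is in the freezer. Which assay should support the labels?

A misassembled gene model would be the first concern for most curators, but this sequence is verified.

The harder matter is that "nonfunctional" is a claim about a protein everywhere, while an assay asks about it in one background. If that background happens to be indifferent to it, a local negative becomes a general verdict, and its inhibitor gets the same verdict by default.

The freezer strain could be such a background. Were it to tolerate the muramidase, I would enter two false negatives, one for the domain and one for its immunity gene.

For unknown reasons, a functional domain can be delivered into Aeromonas lacking immunity and still not kill, so my labels need a susceptible second species too. I'll try E. coli, first expressing each domain there, with the muramidase directed to the periplasm. Then I'll delete all the attacker's antibacterial effectors, confirm that Hcp secretion remains and background killing is gone, and add back the full effector or each truncation with its secretion domain. Both prey species will carry vector, either candidate or both. Killing in either species, prevented by one particular candidate, earns that pair a functional label. If a secreted truncation kills neither, I'll leave the entry unresolved and try other prey or conditions.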